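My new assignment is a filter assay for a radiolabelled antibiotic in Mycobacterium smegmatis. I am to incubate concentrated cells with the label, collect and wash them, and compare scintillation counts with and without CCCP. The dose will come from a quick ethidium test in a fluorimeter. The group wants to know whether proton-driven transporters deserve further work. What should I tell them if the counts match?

I would be using a dye in one assay to vouch for a drug in another, and counting radioactivity does not close that gap. In Mycobacterium abscessus, CCCP can raise ethidium without a detectable rise in linezolid by LC-MS, even though depleting the MmpL protein MAB_2303 raises the drug. My organism and readout differ, so I should check for the same problem.

I need one culture divided between dye and labelled drug, each with and without CCCP, at the filter assay's density, medium and incubation time. If the dye fails to respond, I will first try a thinner suspension or a range of doses.

I also need inducible knockdowns, with uninduced and non-targeting controls. I can compare background-corrected counts per unit of cells, then see whether a guide-resistant operon reverses any increase. That would support a role in limiting accumulation, although the protein might restrict entry instead of pumping.

For matching counts, I will tell the group "no detectable CCCP effect" and recommend taking the transporters into those genetic tests.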